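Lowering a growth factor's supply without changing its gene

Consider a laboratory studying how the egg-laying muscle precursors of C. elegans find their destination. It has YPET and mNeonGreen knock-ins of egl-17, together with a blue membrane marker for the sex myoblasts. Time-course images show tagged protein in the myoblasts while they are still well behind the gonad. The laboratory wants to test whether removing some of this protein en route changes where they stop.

Most people would first cross the YPET allele to a muscle Morphotrap, reasoning that an anti-GFP nanobody should hold any ligand bearing a compatible tag. With EGL-17, however, no visible capture occurs and migration proceeds normally, inviting the false conclusion that dispersal is unimportant. The failure is unexplained and does not extend to all FGFs.

The better binder here is EGL-15(5A), the receptor isoform for this ligand. Integrate one copy of Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH and introduce the mNeonGreen allele. Before scoring anything, subtract gut autofluorescence and establish that muscles beside the source accumulate ligand only in transgenic larvae. Examine those muscles for side effects of the intact receptor.

After the migration period, record whether each myoblast is centred over P6.p and the uterine cells. About one in two will still arrive, since interception is incomplete and modest amounts of FGF suffice. These successful cells provide the fair test of depletion, as they lie at the same distance from the source as controls. Measure their fluorescence in z-projections and apply a Mann–Whitney test at matched stages.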